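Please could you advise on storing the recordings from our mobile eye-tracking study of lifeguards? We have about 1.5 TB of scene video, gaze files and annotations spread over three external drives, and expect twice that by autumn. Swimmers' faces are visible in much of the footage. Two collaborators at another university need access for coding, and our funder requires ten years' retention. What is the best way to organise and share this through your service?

I'm an AI assistant and can't host data, so the service to approach is your university's research data or IT team. I'd ask them for about 5 TB of managed, encrypted storage approved for identifiable video, with automatic off-site backup and guest accounts for your two collaborators. That covers autumn's 3 TB plus exports.

- Copy the three drives first, since any one could fail. Verify the copies with checksums, then keep the drives encrypted and locked away.
- Separate read-only raw recordings from processed data and annotations. Organise by participant code and session, keep the eye tracker's native folders intact, and store consent forms and the identity key elsewhere.
- Treat the footage as personal data. Ask your data protection officer whether your ethics approval covers sharing and retention, particularly if children appear, and get a data sharing agreement signed before granting access. Start now, as this is often the slowest step.
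- Have collaborators code through a secure remote desktop so the video stays in one place. Test playback first, and if it is too jerky for frame-by-frame work, send only the necessary clips to their approved storage by encrypted transfer, such as Globus.
- Blur faces in coding copies if the coding allows it, preserving frame timing so gaze stays aligned. Check the results by eye, because automatic tools miss faces in water, and remove unneeded audio.
- For retention, put identifiable video in a restricted institutional archive, and deposit de-identified gaze data, annotations and the codebook in a repository with a DOI. Include CSV and MP4 exports and a README, since the vendor's software may not last ten years.

If your university can't provide this, ask about its contracted cloud storage or a controlled-access video repository such as Databrary. Before paying, check when the funder's ten years begin and whether they cover raw video at all, as keeping only the coded data would greatly reduce both cost and risk.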